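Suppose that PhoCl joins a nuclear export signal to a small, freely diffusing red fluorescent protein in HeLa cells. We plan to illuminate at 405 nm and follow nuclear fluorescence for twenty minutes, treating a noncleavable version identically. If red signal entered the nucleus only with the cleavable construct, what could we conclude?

Light damage might make nuclei leaky, but that would also affect the noncleavable version. A subtler issue is that the design treats illumination as a means of separating two parts. This misleads when an experimenter assumes that pulling will make separation fast, then interprets an absent response. In talin, PhoCl produces no cell collapse even under intense light, an unexplained failure that could make an essential linkage seem unnecessary.

Here the fusion diffuses freely, and nothing depends on help from force. Releasing soluble cargo over minutes is an established use of PhoCl, and twenty minutes allows for it.

The ordinary conclusion therefore stands: light freed some cargo from its export signal, allowing it to accumulate in the nucleus. Keep the construct, subtract background, and report the nuclear-to-cytoplasmic ratio over time for both versions.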